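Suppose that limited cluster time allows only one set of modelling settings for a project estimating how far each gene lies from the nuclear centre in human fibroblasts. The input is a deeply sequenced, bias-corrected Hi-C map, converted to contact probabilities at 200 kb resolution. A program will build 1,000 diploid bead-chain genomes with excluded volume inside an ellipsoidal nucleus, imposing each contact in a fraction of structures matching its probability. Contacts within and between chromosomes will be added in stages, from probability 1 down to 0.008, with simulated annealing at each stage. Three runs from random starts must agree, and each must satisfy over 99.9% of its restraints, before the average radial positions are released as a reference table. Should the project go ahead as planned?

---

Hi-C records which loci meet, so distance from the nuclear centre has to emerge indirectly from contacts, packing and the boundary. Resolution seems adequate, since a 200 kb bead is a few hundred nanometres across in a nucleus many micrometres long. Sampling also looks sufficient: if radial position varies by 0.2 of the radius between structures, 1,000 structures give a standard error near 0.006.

What, then, places each chromosome? Its internal contacts mostly fold it, so much depends on contacts with other chromosomes. A bead's few such partners vary from cell to cell among some 15,000 bins, making a typical probability a few in ten thousand. A cutoff of 0.008 could therefore remove most of their combined pull. Neither acceptance test would warn me, because fewer restraints are easier to satisfy and every run shares the omission.

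I cannot calculate from these settings whether the surviving contacts are enough. The answer is an empirical one: in populations like this, radial positions tend to remain wrong until contacts as rare as two per thousand structures are included. That threshold has limited backing, and its sensitivity to ligation noise is unknown.

I would spend the single configuration on extending the interchromosomal stages to about 0.002. Compare radial profiles over the last stages to see whether they are still moving, and validate against lamina association data that were not fitted. I am reasonably sure this will improve on the planned table.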